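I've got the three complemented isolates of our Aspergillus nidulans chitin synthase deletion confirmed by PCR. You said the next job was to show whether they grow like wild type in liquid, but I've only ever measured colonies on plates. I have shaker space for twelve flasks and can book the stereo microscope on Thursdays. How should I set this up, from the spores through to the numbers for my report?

I'd compare dry weight and pellet size in wild type, the deletion and all three isolates. Two flasks each uses ten places, leaving two for extra wild type to check that growth hasn't plateaued. Run this three times with fresh spores.

- Harvest conidia from plates 3 to 5 days old in 0.05% Tween 80, filter through Miracloth, wash and count. Check germination, since poor viability can masquerade as slow growth.
- Inoculate 50 mL of glucose minimal medium in identical 250 mL flasks at 10⁶ conidia/mL. Give every strain the same marker supplements, randomise positions and shake at 37 °C and 200 rpm.
- Start on Wednesday for a 24 hour harvest on Thursday. Take the spare flasks at about 18 and 30 hours, and harvest earlier next time if biomass has levelled off by 24.
- Transfer about 2 mL to a dish of saline with a cut tip. Photograph at least 50 separated pellets per flask with fixed lighting and magnification, plus a scale.
- Return those pellets, collect the whole culture on a dried, preweighed filter, rinse with water and dry at 60 °C to constant weight.
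- In Fiji, set the scale, threshold and use Analyze Particles to get area and circularity. Convert area to equivalent diameter.

Report biomass in g/L, median diameter and circularity, with representative photographs. Average the duplicate flasks within each run, giving n = 3, because pellets sharing a flask aren't independent. Use ANOVA with run as a block and Dunnett's comparisons against wild type. Rescue is convincing if the deletion differs while the isolates' confidence intervals fall within a margin chosen beforehand, say 20% of wild type.

If the deletion barely sporulates, grow all the spore plates with 1 M sorbitol. If it looks normal in liquid, this assay can't demonstrate rescue, so add spot tests on Congo red or Calcofluor white.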